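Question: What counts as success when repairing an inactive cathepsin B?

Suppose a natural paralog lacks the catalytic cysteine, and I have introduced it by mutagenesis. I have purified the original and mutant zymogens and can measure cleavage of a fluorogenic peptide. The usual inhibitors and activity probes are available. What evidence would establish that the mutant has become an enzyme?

Best answer: The deciding evidence is reproducible cleavage that increases with processing and enzyme concentration, while the identically prepared parent and a pepsin-only mock give only background.

Catch that activity early, because the repaired protein may degrade itself quickly. Run an activation time course on immobilized pepsin at pH 4 and room temperature, with several samples in the first five minutes. Stop each with 10 µM pepstatin A, spin out the beads, and measure initial rates straight away. Confirm with protein substrates in pepstatin. Also run a gel, since a parent that was destroyed or never processed tells you nothing. If the parent is similarly active, suspect contamination.

Do not make inhibition by 10 µM E-64 or labeling by DCG-04 a requirement. The paralog carries other substitutions, and restoring catalysis need not restore normal ligand binding. Support for this exception is narrow, and your protein may be fully sensitive. Find out by titrating E-64 from 0.01 to 100 µM, preincubating inhibitor and vehicle samples for fifteen minutes each. An independent preparation helps rule out a stray protease in one batch.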